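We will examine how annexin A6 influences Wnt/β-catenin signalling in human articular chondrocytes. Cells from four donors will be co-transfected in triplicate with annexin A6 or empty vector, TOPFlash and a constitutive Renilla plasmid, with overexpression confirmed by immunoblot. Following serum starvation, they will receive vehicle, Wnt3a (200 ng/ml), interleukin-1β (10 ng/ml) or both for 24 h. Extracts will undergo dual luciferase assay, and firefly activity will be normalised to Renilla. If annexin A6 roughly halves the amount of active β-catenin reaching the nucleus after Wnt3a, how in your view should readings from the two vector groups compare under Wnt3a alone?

Under Wnt3a alone, annexin A6 cells should give a clearly lower firefly-to-Renilla ratio than empty-vector cells, roughly half as a first estimate. TOPFlash transcription depends on nuclear β-catenin binding TCF/LEF, although basal activity and saturation mean the response need not be exactly proportional.

Could annexin A6 alter output independently of the TCF/LEF sites? Renilla normalisation largely cancels differences in transfection and general transcription, and both groups receive the same Wnt3a. The basal promoter normally contributes little to a well-induced signal, so masking a twofold fall would require a large, selective opposing effect, which nothing here suggests. Expect Wnt3a to raise activity above vehicle in both groups, with a blunted rise under annexin A6.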